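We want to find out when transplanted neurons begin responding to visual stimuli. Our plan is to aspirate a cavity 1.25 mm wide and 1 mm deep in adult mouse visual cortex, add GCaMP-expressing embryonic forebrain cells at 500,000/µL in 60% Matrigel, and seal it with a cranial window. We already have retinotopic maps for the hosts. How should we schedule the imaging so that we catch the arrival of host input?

Change the carrier before fixing the schedule. Host axons need continuous tissue to cross, and even 25-33% Matrigel can leave gaps around inconsistently sized grafts. You could mistake poor contact for slow wiring.

Suspend the cells in a cold mixture of 20% Matrigel and 80% medium, noting the lot's protein content. At around 2 mg/mL, this is below standard firm-gel advice, but it sets in a small, densely filled cavity. Once rinsing has stopped the bleeding, deliver about 1.2 µL, adding roughly 0.5 µL as fluid is absorbed. Wait 10-30 minutes for gelling before fitting the window.

The evidence is slim and not all labs agree, so first run a few animals at Matrigel-to-medium ratios of 1:3, 1:4 and 1:5. At two weeks, assess border contact and size consistency, and compare vessels with the opposite hemisphere. The thinnest mix may trade size for vascularization.

Then image the main cohort weekly from week two with identical stimuli. Record border contact at each session so that you can interpret any silent grafts.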